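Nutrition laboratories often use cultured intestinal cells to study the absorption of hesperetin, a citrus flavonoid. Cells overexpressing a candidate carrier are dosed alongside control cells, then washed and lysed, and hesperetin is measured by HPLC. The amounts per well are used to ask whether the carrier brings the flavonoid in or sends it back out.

Such readings arise after metabolism has acted, and show only the hesperetin not converted to glucuronides or sulfates. When conjugates dominate, an exporter might raise this remainder while lowering the cellular total. That reversal is known from plant cells, so check for it here. Quantify parent and conjugates against appropriate standards in both lysate and medium, and calculate retention as cellular moles divided by all moles recovered. Provided recovery of the dose is comparable, retention below the control with more material in the medium supports net efflux. The opposite supports uptake.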